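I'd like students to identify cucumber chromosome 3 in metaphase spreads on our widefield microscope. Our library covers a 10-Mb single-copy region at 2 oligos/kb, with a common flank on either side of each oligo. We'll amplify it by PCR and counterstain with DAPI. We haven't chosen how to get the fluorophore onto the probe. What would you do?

With any amplified probe, I ask whether the job requires using every site that could hold dye. Duplexes offer twice as many as their written sequence suggests, and overlooking half matters when few molecules sit on the target. Below roughly 0.1 oligo/kb, or on a tiny locus, it can leave real sequence invisible. There I'd use four secondaries, covering both flanks on both strands.

You have twenty times that density, and about 20,000 oligos in one block. That is comfortably within the range where one dye per strand gives a clear paint.

Use ordinary direct labelling. Amplify with fluorescent flank primers, column-purify, denature, and hybridize to denatured slides overnight at 37°C. You don't need any secondaries for this library.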